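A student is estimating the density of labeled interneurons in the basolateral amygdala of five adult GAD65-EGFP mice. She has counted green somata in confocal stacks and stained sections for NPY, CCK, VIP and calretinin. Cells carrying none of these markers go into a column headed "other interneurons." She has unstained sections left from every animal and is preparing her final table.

Question 1. Can she report all green somata as interneurons?

No. Despite the line's cortical selectivity, roughly a third here are probably principal neurons, hidden in her "other" column.

Question 2. What should she do with the remaining sections?

She should stain for CaMKII alongside interneuron markers, divide CaMKII-positive green cells by green cells examined, and tabulate confirmed interneurons, principal neurons and unresolved cells separately.

Question 3. Why not simply subtract a third?

That figure is provisional and identifies no individual cell. She needs her own measurement, ideally confirmed by Slc17a7 and Gad1 in situ hybridization.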